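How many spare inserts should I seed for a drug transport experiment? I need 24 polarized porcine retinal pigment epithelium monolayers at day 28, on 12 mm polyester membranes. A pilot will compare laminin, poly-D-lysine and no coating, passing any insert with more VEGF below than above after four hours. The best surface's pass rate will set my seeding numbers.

Your estimate rests on a pass test that infers the state of the cells from material arriving somewhere else, by a route that differs between groups. Anything delayed or lost along that route gets counted as a failure of the cells.

In your pilot, the route to the lower well runs through the coating. It may hold back VEGF, and four hours may also be too brief for apical clearance to establish a basal excess. Neither explanation has been tested, but polarized cells on coated inserts can give equal or apically biased readings over that interval. You could overestimate your failures and commit the transport work to bare membranes for no good reason.

Base the pilot on bestrophin-1 (BEST1) localization, with VEGF only as corroboration. Fix day-28 membranes grown in matched serum, cut 10 µm frozen cross-sections, and stain BEST1 and nuclei. For each face of the cells, divide summed fluorescence by signal area, then take basolateral over apical. Choose the surface by mean index across donors. Finally, divide 24 by the fraction of its seeded inserts that form intact monolayers with an index above one, and seed at least that many.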